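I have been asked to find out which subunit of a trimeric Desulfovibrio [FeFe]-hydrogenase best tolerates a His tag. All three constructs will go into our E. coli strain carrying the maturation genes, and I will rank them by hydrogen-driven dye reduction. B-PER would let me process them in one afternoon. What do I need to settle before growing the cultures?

I need an extraction I can trust. B-PER leaves Caldanaerobacter HydABCD purifiable yet some fortyfold less active than sonication does. If our complex behaves similarly, I could reject three good constructs.

I'll halve one pellet, using B-PER on one portion and sonicating the other in buffer with 1 mM DTT and 2 mM FMN. Both get nitrogen-saturated buffers and argon flushing. I'll compare cleared extracts for hydrogen-dependent benzyl viologen reduction per milligram, against nitrogen controls, and separately see whether fresh dithionite helps. If B-PER clearly loses, every construct gets the full sonication procedure.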